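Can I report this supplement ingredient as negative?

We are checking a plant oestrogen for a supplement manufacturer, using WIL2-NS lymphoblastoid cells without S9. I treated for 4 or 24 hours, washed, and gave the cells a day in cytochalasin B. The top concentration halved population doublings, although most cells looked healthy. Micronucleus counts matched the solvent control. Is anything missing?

You need a longer treatment first. Oestradiol can look negative after one day, despite adequate toxicity and recovery, yet induce micronuclei after two. Slowed cells may need to divide with the compound present, which time after washout cannot provide.

Alongside your existing schedules, treat for 48 hours, wash, and harvest after 23 hours in 4.5 µg/mL cytochalasin B. Include time-matched controls and reset the top concentration to halve doublings. Report negative without S9 only if all three schedules are valid and negative. The evidence covers only oestradiol, so this comparison is a precaution for your ingredient.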